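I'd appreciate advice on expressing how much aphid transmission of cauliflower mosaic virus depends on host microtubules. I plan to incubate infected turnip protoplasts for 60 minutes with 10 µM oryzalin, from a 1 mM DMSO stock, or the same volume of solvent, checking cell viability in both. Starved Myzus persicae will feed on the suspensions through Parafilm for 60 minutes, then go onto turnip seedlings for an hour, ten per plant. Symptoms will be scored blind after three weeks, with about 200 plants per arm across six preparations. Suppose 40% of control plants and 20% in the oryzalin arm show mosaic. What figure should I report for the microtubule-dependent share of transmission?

Let's start with what differs between the arms. Both contain 1% DMSO, and viability is checked, but only one group of aphids drinks oryzalin. Could the drug harm them or directly block uptake? To explain the result, it would have to roughly halve their efficiency within about two hours. Oryzalin binds plant tubulin far more strongly than animal tubulin, the exposure is brief and dilute, and the virus attaches to the stylet cuticle through its P2 helper protein, without needing aphid microtubules. An effect that large is therefore unlikely. Comparing aphid settling and survival in the two arms would be a cheap check.

Next we ask whether using ten aphids per plant cancels in the ratio. It doesn't quite, because a plant inoculated twice scores the same as one inoculated once, and that happens more often in the controls. If aphids act independently, the per-aphid probability is 1 − (1 − P)^(1/10), where P is the fraction of plants infected. We get 5.0% for controls and 2.2% with oryzalin, a reduction of about 56%, against 50% from the raw plant scores. We are far enough from saturation that the correction is modest. With 200 plants per arm, a rough 95% interval is 35–70%, and it may widen once we allow for variation among preparations.

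Finally, we should ask whether the drug removes all microtubule function. An hour at 10 µM should depolymerise most protoplast microtubules, so intact arrays are unlikely to explain much of the remaining transmission. Any survivors would make our figure a slight underestimate.

We can therefore report that about half of transmission depends on host microtubules in this assay. Specifically, oryzalin reduced infected plants from 40% to 20%, corresponding to an estimated 56% reduction per aphid. We should call this the oryzalin-sensitive share and calculate its final interval with preparation as a blocking factor.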